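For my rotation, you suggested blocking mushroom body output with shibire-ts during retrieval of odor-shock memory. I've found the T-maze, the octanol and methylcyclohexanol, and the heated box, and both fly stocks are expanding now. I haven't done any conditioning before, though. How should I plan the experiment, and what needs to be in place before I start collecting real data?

First get wild-type flies learning reliably, with an immediate performance index around 0.6 or better.

1. Cross GAL4 to shibire-ts, and each to the background strain, rearing at 18 to 22 °C.
2. Under dim red light at 70% humidity, check airflow and shock delivery. Adjust odors from about 1:100 until naive flies split evenly.
3. Train 100 flies at 23 °C: one minute of odor with twelve 60 V shocks, 45 seconds of air, then the other odor unshocked.
4. Test at one hour for two minutes, shifting to 32 °C (measured inside the maze) 15 minutes beforehand.
5. Average reciprocal odor pairings for each replicate, collecting eight to twelve per genotype.

Include an entirely permissive run, and confirm normal odor avoidance at 32 °C and normal shock avoidance.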